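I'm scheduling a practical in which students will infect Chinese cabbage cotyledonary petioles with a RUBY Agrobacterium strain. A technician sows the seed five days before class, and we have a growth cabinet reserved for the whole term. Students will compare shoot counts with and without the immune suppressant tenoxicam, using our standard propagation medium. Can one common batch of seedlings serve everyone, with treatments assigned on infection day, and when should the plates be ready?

Keeping cultures undisturbed for a month is the usual headache in a class, but your reserved cabinet takes care of that. Look instead at how your calendar fixes the earliest moment of treatment. When an intervention is supposed to restrain a reaction, its useful window may close before the provoking event. Assigning groups on the day of that event rules out any preparation of the tissue.

With one common batch, students could only give tenoxicam during co-cultivation or shoot induction. Neither improves regeneration in Chinese cabbage, so they would probably conclude that the drug is useless. Your propagation medium may depress both groups further, because infection changes what the explants need.

Assign treatments at sowing. The stage that works is germination, probably because the seedlings' defences are lowered before they meet bacteria. Have two sets of germination plates ready five days before class, one with 50 µM tenoxicam and one with solvent alone, and keep all subsequent plates free of the drug. Pool the class's work to reach three replicates of 50 explants per treatment, counting at 25–30 days. A gain of roughly 40% is plausible, though the evidence is too slight to promise it in your cultivar.

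Also book a pilot about six weeks before class. Infection reduces regeneration and pushes the best NAA level higher, so have the technician test the standard level and several above it on inoculated explants, with cytokinin unchanged. Pour the students' shoot plates only after that result is in.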